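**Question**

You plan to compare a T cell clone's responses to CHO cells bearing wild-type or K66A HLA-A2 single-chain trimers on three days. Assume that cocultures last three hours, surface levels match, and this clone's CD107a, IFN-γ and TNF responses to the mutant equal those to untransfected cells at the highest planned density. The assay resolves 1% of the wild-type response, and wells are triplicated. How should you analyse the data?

**Model answer**

A point mutant supplies the baseline, which would mislead if it kept some activity for sensitive cells to amplify. K66A does leave hepatitis B E183-specific CTL responsive, so subtracting it there understates recognition, and it can reduce another trimer's expression. V152E, which silences those CTL and an unrelated TCR, is the better untested choice.

Here, however, the mutant equals complete absence in a sensitive assay at the top density, with expression matched. It is a valid zero for this clone. Average the triplicates, subtract each day's K66A value from its wild-type value, and report the mean difference and confidence interval, with days as replicates.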